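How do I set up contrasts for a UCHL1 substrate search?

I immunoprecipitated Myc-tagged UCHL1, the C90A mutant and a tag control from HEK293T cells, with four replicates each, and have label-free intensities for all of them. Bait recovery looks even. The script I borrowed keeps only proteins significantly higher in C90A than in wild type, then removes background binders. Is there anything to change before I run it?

Change the first filter. Cys-to-Ala deubiquitylases sometimes lose a substrate that wild type recovers, probably because free ubiquitin occupies the dead site. Your script would delete that substrate.

Run wild type versus tag and C90A versus tag, retaining anything that passes either at, say, twofold and 5% FDR. Make sure missing C90A values do not eliminate consistent wild-type binders. This behaviour is not established across enzymes, so probe your eluates for ubiquitin. If C90A alone gives strong bands at 8–17 kDa, validate the wild-type-only proteins first.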